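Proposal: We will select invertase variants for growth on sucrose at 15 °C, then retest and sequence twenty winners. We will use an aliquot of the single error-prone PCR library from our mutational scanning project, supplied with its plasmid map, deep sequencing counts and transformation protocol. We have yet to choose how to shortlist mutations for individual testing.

Review: These winners will have one source, so their agreement could reflect a single hidden bias. In a comparable way, clearing, death staining and colony counts can all miss a yeast's change of shape, because all measure only inhibition or death. With mutant libraries, the danger is that a minor template variant becomes common before selection, and its presence in every winner is mistaken for benefit.

That mistake depends on not knowing the starting frequencies. The counts supplied describe this very library, so any dominant background is already on record, and a handful of unselected clones would add little.

Go ahead and sequence only the winners. Count identical clones once, shortlist mutations that recur more than their listed frequencies would predict, and test them individually as planned.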